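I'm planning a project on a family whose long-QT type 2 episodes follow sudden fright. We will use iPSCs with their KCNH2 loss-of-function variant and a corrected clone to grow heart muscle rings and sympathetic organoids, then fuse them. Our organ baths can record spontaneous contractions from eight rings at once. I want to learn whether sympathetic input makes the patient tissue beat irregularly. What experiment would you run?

The natural first move is isoprenaline, but it could give you a false negative. With KCNH2 loss of function in both muscle and organoid, it raises the rate and leaves the rhythm regular. Nicotine under atropine, given to stimulate the neurons, makes those tissues irregular while isogenic controls stay steady. Build the experiment around both challenges.

1. Place day-40 organoids inside four-week muscle rings and culture them for six weeks in equal parts neural and cardiac media. Make all-patient and all-corrected tissues, plus corrected muscle with patient organoids to probe the organoid's contribution. Keep some patient rings free of neurons.

2. Adjust calcium to give half-maximal force and record each ring at rest.

3. Apply 30 µM nicotine under 100 nM atropine to the innervated groups. Test 1 µM isoprenaline separately.

4. Calculate the standard deviation of interbeat intervals for the first 30 seconds, comparing it with rest and across genotypes. Read the traces for extra beats, as acceleration alone changes variability.

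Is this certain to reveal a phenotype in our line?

No. The pattern holds for p.R744del and p.G749A in one genetic background, so your family's line needs its own test. Nor has a direct drug effect on mutant muscle been excluded. The remaining steps help you interpret whichever result you get.

5. Verify coupling by showing that the nicotine challenge speeds up innervated corrected rings and that propranolol reverses this. Grow spares, because roughly 30% fail to respond even 8–10 weeks after fusion.

6. Give the neuron-free patient rings nicotine under atropine. Some mutant rings are uneven before any treatment, so suspect direct action only when they worsen from their own starting level.

If irregularity is provoked only by nicotine and only in innervated mutant tissue, continue with the innervated model, however normal its isoprenaline traces look.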